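This method is for estimating the monomer, oligomer and fibril content of a finished amyloid aggregation reaction. A sucrose gradient alone overestimates fibrils and misses oligomers in recombinant γ-synuclein I38/E110 shaken at pH 7.5 and 20 mM ionic strength. The whole reaction runs at 40–50% sucrose and looks fibrillar, although roughly a third of the protein resists pelleting. Pelleting alone also misleads if that third is called monomer.

The methods disagree because the reaction contains oligomers that escape a short spin in buffer but reach the fibril layer on the gradient. High density might carry them there, or their size and shape might suffice during the much longer spin.

For such reactions, use the two separations in sequence.

1. Reserve some unspun reaction, and spin the rest in buffer at 100,000g for 30 minutes.
2. Immediately load the supernatant onto a 10–50% (w/v) sucrose step gradient and spin at 113,000g for 4 hours. Run fresh monomer and preformed fibrils in parallel to define the zones.
3. Measure the protein in every fraction, for example by SDS-PAGE, and check recovery against the amount loaded. Monomer runs at 10% sucrose or less, small oligomers at 20–30%, and the fibril standard at 50%.
4. Examine any supernatant protein in the 50% layer by negative-stain electron microscopy before counting it as oligomer, since short fibril fragments could contribute. If fragments appear, revalidate the first spin, bearing in mind that a longer one could also pellet oligomers.

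One way to estimate the shares uses s, the fraction of total protein left in the supernatant, and m, the fraction of recovered gradient protein in the monomer zone. Monomer is then s × m, oligomer is s × (1 − m), and pelletable material is 1 − s. That last share includes fibrils and any other large aggregates.

The overlap depends on the variant. Under the same conditions, γ-synuclein M38, V38 and L38 give mostly monomer and small oligomers, while A38 gives monomer and fibrils. The gradient alone is adequate when the whole reaction leaves nothing in the 50% layer, or when pelleting removes everything that runs there.

For other proteins, buffers or time points, take the short pelleting measurement anyway. Before committing to both steps for every sample, run the supernatant and an unspun aliquot of one reaction on parallel gradients. Unless that supernatant leaves the 50% layer empty, pellet first and run the gradient on the supernatant.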